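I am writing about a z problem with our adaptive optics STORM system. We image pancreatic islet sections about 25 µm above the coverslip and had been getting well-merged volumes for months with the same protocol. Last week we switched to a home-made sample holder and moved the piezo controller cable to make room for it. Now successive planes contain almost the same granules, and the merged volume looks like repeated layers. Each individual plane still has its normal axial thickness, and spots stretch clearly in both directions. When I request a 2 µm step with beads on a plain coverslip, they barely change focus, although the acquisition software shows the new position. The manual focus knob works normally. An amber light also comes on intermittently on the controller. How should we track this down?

The piezo is almost certainly not making the requested moves, so you are imaging nearly the same plane repeatedly and the software is stacking the copies at their commanded positions. Normal astigmatism and the failed bead step point away from the mirror and the tissue.

There are three causes worth checking:

- The moved cable is my first suspect. A loose or damaged connection can interrupt the drive or position sensor signal. Switch off the controller and let it discharge, since it carries high voltage, then inspect the pins, reseat both ends in the correct sockets and leave some slack.
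- The new holder may be blocking or overloading the piezo. Look for contact with the fixed stage or objective, overlong screws and excess weight. Manual focus can still work because it uses a separate mechanism. Add clearance or lighten the holder as needed.
- The controller may have restarted in the wrong mode. Confirm that the servo is on and the correct analog or USB input is selected.

Look up the amber light in the manual first. It often means overflow or failure to reach the target, which fits either a bad connection or an obstruction. Avoid further stacks meanwhile, as the piezo may be pushing against something.

With focus lock off and the piezo at mid-range, repeat the 2 µm bead step using the old holder, before touching the cable. Watch the controller's measured position, since the software may only echo the command. If movement returns, the holder is responsible. Otherwise, reseat the cable and retest, then command a step directly from the controller or its own utility. Success only there points to the command connection or acquisition settings. If that fails too, try a spare cable if it is detachable, then contact the manufacturer.

Once it works, verify a full stack in both directions with the new holder, and redo any calibration recorded since the change. The affected volumes need reacquiring, though individual planes remain usable.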